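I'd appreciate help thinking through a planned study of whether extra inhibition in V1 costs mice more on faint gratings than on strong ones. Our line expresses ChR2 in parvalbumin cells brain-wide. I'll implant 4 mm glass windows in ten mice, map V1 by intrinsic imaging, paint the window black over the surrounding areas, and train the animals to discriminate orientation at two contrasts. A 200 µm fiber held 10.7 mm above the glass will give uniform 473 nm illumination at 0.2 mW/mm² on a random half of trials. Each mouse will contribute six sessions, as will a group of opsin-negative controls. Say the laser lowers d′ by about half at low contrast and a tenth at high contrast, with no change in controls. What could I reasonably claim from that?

Let's imagine our conclusion proved wrong despite clean controls. Opsin-negative mice cannot reveal ChR2 activation outside V1, and our line expresses it everywhere. However, we have mapped V1 and masked its surroundings. Blue light fades over a few hundred micrometres in cortex, and we start at only 0.2 mW/mm². We might weakly affect a border strip, but recruiting enough neighbouring cortex or deep tissue to halve d′ is unlikely.

The controls also cannot reveal a ceiling. If high-contrast performance is limited by lapses, a substantial sensory loss could barely register. We should check for rates near 0 or 100% and compare absolute changes. With illustrative baselines of 1.5 and 3, the losses would be 0.75 and 0.3, so the difference survives. The high-contrast baseline would have to be five times the low-contrast one to erase it. Spare signal at high contrast could explain the smaller cost, but the cost would still be smaller.

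We can reasonably claim that driving parvalbumin cells in V1 impairs orientation discrimination more at low contrast than at high contrast, at this light level, supported by the laser-by-contrast interaction across mice. Two contrasts cannot tell us whether the inhibition acts divisively or subtractively, or show that V1 is dispensable for strong gratings.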